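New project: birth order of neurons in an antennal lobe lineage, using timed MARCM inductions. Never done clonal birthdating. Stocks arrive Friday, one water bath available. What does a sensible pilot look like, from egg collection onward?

I'd pilot four larval heat shock times plus an unshocked control, and score the adults. Single cell clones do the birthdating, because they label a neuron born shortly after the shock, while neuroblast clones show the neurons still to come. If your stocks allow, start with GH146 anterodorsal projection neurons, where early larval induction gives DL1 neurons as a check on timing.

On Friday, inspect the stocks for mites and expand them, allowing about two weeks to get enough virgins. Then cage 50 to 100 virgins with about 25 males on yeasted juice plates, and let them settle for two days. Collect eggs for four hours at 25°C. Clear early hatchers about 21 hours after collection began, then pick new larvae every two to four hours, placing about 50 in each vial.

Shock separate cohorts once, at 0, 24, 48 or 72 hours after hatching, with three vials each. One bath is plenty, since the shocks fall on different days. Start with 37°C for 45 minutes, with vials weighted and plugs pushed below the outside waterline so larvae cannot climb away from the heat. Check the temperature in a dummy food vial, and return everything to 25°C afterwards.

Dissect 20 to 30 adults of the correct genotype per group, three to five days after eclosion. Stain for GFP and with nc82 to identify glomeruli, and image the lateral horn too. Record clone type, cell body position, glomerulus and axon pattern, blind to induction time. Then plot how often each neuron class appears among single cell clones at each time.

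If clones are rare, extend the shock to an hour, and if they overlap, cut it to 20 or 30 minutes. Frequent unshocked clones suggest leaky FLP or neuroblasts spontaneously silencing tub-GAL80, and either labels neurons unrelated to your shock time. Check flies lacking FLP, then try another FLP insertion if the clones disappear, or another GAL80 insertion if they persist. Check that your driver labels the whole lineage, or gaps may look like pauses in neurogenesis. Next, sample every 6 to 12 hours around transitions, adding embryonic shocks for the earliest neurons.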